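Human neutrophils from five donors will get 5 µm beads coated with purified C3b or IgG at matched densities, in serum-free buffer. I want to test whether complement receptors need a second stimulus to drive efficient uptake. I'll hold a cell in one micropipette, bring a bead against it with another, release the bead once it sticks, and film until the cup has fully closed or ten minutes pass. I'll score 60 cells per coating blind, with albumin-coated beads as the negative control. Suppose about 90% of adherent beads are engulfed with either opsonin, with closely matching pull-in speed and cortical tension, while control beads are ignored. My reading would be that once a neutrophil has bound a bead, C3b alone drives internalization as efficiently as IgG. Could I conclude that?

The claim that C3b acts alone requires that nothing else in the assay supplies a second stimulus, so each thing touching the cell needs considering.

Serum-free buffer and purified coatings limit stray opsonins, while matched densities and blind scoring make the comparison fair. The bead surface could contribute, but the ignored albumin beads show that neither it nor the contact is enough to trigger uptake. Scoring only adherent beads is appropriate, since the claim starts after binding.

The holding pipette remains. The bead is released, but the cell stays under suction, with part of its membrane and cortex drawn into glass. Neutrophils are mechanosensitive, and deformation can raise calcium, mobilize receptors and activate integrins. Those changes overlap with the priming thought to let complement receptors move from binding to ingestion. Gentle aspiration may do too little to matter, but that has not been measured here.

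The planned comparisons cannot settle it. A primed cell could still ignore albumin beads, because they lack an opsonin. IgG drives uptake without priming, so it could reach 90% either way. Matching speed and cortical tension describe engulfment in cells that were all being held. The same results would therefore be expected whether C3b is sufficient or works only with mechanical help, which is the very distinction being tested.

Separating these readings takes cells that have never been aspirated. Gently mix the same donors' neutrophils with the same beads in suspension, and score the fraction of bound beads internalized by ten minutes, using a stain that marks beads still outside. Continued parity would remove the pipette as the explanation, whereas a selective fall in C3b uptake would point to assistance from the handling.

As planned, the result would show equal uptake efficiency in pipette-held neutrophils. Add the pipette-free comparison before concluding that C3b alone is enough.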